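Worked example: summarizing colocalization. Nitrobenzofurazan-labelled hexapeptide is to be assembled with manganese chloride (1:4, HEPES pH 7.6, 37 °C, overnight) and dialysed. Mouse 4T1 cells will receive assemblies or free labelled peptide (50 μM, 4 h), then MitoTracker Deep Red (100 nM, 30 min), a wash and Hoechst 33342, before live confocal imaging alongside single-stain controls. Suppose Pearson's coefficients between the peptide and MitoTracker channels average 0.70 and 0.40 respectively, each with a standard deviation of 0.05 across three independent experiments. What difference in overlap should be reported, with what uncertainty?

Report that Pearson's coefficient is higher with assemblies by 0.30, with a 95% confidence interval of about 0.19 to 0.41.

The difference is 0.70 − 0.40 = 0.30. The independent experiment is the unit of replication, so n = 3 per group, however many cells were imaged. Treating the groups as unpaired, the standard error of the difference is √(0.05²/3 + 0.05²/3) = 0.041. With four degrees of freedom, the critical t value is 2.78, giving a margin of 2.78 × 0.041 ≈ 0.11. If the treatments were paired within experiments, calculate the interval from the three paired differences instead.

Does it matter that the microscope follows the dye, at a resolution of a few hundred nanometres, and cannot see manganese? It would if the claim were that manganese had entered mitochondria. The quantity requested is overlap between the peptide and MitoTracker channels, which is measured directly with the same label and optics in both groups. The dyes are also well separated spectrally, and the single-stain controls check for bleed-through.

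The result can read: “Peptide colocalization with MitoTracker was greater for assemblies than for free peptide (Pearson's r = 0.70 ± 0.05 versus 0.40 ± 0.05, mean ± SD, three independent experiments), a difference of 0.30 (95% CI 0.19 to 0.41).”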